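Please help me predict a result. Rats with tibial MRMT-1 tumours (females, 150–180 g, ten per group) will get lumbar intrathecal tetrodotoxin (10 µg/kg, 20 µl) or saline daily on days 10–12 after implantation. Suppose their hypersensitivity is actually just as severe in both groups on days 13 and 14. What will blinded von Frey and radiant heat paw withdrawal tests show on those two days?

Both groups should show similarly low von Frey thresholds and short heat withdrawal latencies in the tumour-bearing limb on both days, with no difference beyond ordinary scatter.

The one thing that could make equally hypersensitive rats look different is hind limb weakness. Tetrodotoxin blocks sodium channels in motor fibres as well as sensory ones, and this lumbar dose could well weaken the legs after each injection. A rat tested then might withdraw late and appear to have pain relief.

Your tests, however, come about 24 and 48 hours after the last dose. The block is reversible and generally wears off over hours. Tetrodotoxin is water-soluble, is given here without a slow-release carrier, and enters cerebrospinal fluid that turns over roughly every few hours in a rat. Three daily doses should therefore produce little accumulation. To distort the readings, enough would have to remain to hinder a simple paw lift a full day later, which is unlikely, and less likely still on day 14. The tests should correctly show equal hypersensitivity.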